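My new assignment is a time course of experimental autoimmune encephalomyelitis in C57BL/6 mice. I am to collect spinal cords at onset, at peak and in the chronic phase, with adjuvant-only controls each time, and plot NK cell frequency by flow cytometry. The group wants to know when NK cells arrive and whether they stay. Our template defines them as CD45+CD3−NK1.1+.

Nothing in that definition keeps myeloid cells out, and inflamed cords will hold plenty. In symptomatic SOD1-G93A spinal cord, NK1.1-stained microglia and other myeloid cells are more frequent than in wildtype. That holds for one antibody panel or more, though laboratories disagree. Mine is a different disease, so I can only take it as a reason to look.

I'll use Fc block and a viability dye, and add CX3CR1, F4/80, CD11b and NKp46. Fluorescence-minus-one and isotype tubes will show each population's NK1.1 background, and spleen will be my positive control.

Then I'll backgate the live singlets in the template's gate, from diseased and control mice, looking for CD45-intermediate CX3CR1+ microglia and CD45-high F4/80+ cells. If both groups have few, they aren't distorting my curve. If either has many, I'll try removing them and recounting. CD11b can't decide that alone, because mature NK cells express it too.

The infiltrate changes with stage, so I'll repeat this at every harvest and call a rise only when it persists among nonmyeloid, NKp46+ cells.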